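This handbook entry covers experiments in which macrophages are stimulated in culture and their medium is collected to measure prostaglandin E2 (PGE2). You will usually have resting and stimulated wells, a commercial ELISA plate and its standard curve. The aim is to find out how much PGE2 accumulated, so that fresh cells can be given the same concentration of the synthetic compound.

1. Take the dose from liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISA can read notably high, probably because its antibody also binds other cyclooxygenase products, such as PGD2. Linear dilution and good spike recovery cannot exclude this.
2. Snap-freeze paired cell-free aliquots immediately, so both methods see the same material.
3. Add 2–3 ng of deuterated PGE2-d4 per mL before solvent extraction, recording the exact amount, so that losses cancel.
4. Separate on C18, monitoring m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4 in negative mode. Confirm separation from authentic PGD2, because it shares PGE2's transition.
5. Convert the PGE2/PGE2-d4 area ratio to nanograms with a standard curve, and divide by the original volume. For dosing, 1 ng/mL equals 2.84 nM.
6. Run medium blanks and known spikes to check background and accuracy.
7. Divide each ELISA value by its LC-MS/MS partner, because laboratories differ on whether a gap appears. Ratios near one support the kit for those cells and that treatment.

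Without LC-MS/MS, report "immunoreactive prostaglandins" and titrate downward from this probable upper estimate, without claiming a matched dose.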